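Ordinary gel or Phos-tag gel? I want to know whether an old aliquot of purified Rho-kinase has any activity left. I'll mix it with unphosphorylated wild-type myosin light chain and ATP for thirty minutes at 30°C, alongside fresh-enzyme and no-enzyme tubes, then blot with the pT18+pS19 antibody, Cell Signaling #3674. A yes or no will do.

You are taking a reagent that looks selective in cell lysates into a different mixture. If that mixture holds other forms that it recognises, they get counted as the advertised target. This antibody has such a weakness: on blots it detects the S19A mutant carrying phosphate only at T18. Since Rho-kinase can modify either site, some of your signal might likewise come from singly phosphorylated protein, exaggerating di-phosphorylation.

But you are asking only whether the enzyme transfers phosphate, and one phosphate proves that as well as two. Separating the forms couldn't change your answer.

Use the ordinary gel, with all three reactions side by side. If the old aliquot gives a band clearly above the no-enzyme lane, it still has activity.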